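At one transcript per million, a gene leaves very few reads in a tumour's sequencing data. Two standard pipelines can then rank the same patients quite differently, and disagree about whether the gene predicts survival, possibly because they assign those reads differently. Neither pipeline's confidence interval warns you.

Now take chemists calculating whether a ring in an excited molecule is aromatic, judging by its magnetic response. A popular method can pass its own check on electron spin and still give a label that a fuller method rejects. The reason isn't established. What these cases share is that reassurance from inside one procedure doesn't test the choice of procedure.

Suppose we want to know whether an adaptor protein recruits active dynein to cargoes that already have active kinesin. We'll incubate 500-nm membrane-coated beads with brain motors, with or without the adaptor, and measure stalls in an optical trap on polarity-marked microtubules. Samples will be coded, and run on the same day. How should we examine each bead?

The moment you set a bead down, you have picked your pipeline without noticing: you have picked which side faces the track. Twenty matching stalls are like that satisfactory spin check. Only around 8% of the surface is within reach, and the bead probably can't turn freely. Newly recruited dynein could sit unseen, leaving so few two-way beads that you dismiss a working adaptor.

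Those stalls tell you who is pulling in that orientation. To learn who is aboard, record a few, lift the bead away from the microtubule and glass, turn the trap off for a brief tumble, and test it again on the same microtubule. Here, unlike in the chemistry, no view is superior, so combine them: clear stalls each way mean both motors. Your trials are placements, and if they're independent and directions evenly split, six active ones should catch over 95% of mixed beads.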